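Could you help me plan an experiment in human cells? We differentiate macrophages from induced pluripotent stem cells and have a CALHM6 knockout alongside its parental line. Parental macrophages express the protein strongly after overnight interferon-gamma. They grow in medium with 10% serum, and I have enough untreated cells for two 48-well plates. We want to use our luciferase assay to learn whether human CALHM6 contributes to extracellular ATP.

Build the experiment around a three-hour collection during stimulation. Avoid the short calcium-free incubation used for CALHM1, which can miss CALHM6 entirely even after strong induction. The likely explanation is that CALHM6 remains intracellular until recruited to the surface, something your expression data cannot reveal.

The following conditions have limited support and come from mouse macrophages, so make your first plate a pilot.

1. Use the untreated cells, at about 150,000 per well. Match volume and density between lines, since contacts between cells may influence recruitment.
2. Retain the usual calcium and magnesium in your medium, and add no EDTA or EGTA.
3. At time zero, give every well 1 mM ARL 67156 to limit ATP hydrolysis. Simultaneously give half the wells of each line 50 µg/ml poly(I:C) plus 100 ng/ml LPS.
4. Hold them at 37°C for three hours without replacing the medium, which is your accumulating sample. In the pilot, harvest separate wells earlier and later, and blot them to confirm induction.
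5. Measure supernatant ATP against a nanomolar curve in matching medium.
6. Subtract unstimulated from stimulated values within each line. The parental increase minus the knockout increase is the CALHM6-dependent release.
7. Test the same supernatants for LDH, since slight damage can imitate a nanomolar signal.
8. Spike spare wells with known ATP and measure recovery after three hours. Serum contains enzymes that degrade ATP, so reduce it if recovery is poor.

If you later use interferon-primed cells, keep both stimuli in the collection medium and repeat the time course, as that variation is untested. A reproducible difference would show that release depends on human CALHM6, while leaving open what triggers it and whether ATP travels through that channel.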